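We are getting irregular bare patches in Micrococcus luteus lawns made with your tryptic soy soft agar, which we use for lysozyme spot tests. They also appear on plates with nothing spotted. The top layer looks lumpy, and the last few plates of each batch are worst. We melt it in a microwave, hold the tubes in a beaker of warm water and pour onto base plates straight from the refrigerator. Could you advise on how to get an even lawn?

The soft agar is most likely starting to set before it spreads. The beaker cools as you work, which explains why the last plates are worst, and cold base plates make the agar gel on contact.

- Warm the base plates to 30 to 37 °C for about 30 minutes, with the lids ajar until any condensation has gone.
- Melt the agar completely, with the cap loose, swirling carefully between bursts until no translucent specks remain. Unmelted pieces also cause lumps.
- Hold the tubes in a thermostatic bath at 47 to 50 °C, with the water above the agar level. If you only have a beaker, use a thermometer and top it up with hot water.
- Take one tube at a time, add about 100 µL of well-vortexed, room-temperature culture to 3 to 4 mL, mix and pour immediately. Tilt once to cover, then leave level for 15 minutes.

To check, compare the first and last plates of an unspotted batch after 24 to 48 hours at 30 °C. If the surface is smooth but growth is thin, use a fresh culture and check that the agar isn't too hot. Any unseeded agar that has begun to set needs remelting, as warm water won't liquefy it.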